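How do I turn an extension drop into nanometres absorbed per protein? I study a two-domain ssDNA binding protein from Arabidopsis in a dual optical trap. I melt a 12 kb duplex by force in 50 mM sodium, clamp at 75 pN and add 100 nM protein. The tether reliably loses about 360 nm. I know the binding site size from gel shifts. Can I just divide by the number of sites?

That division could overstate compaction as much as tenfold, because it credits the protein with length that may be lost through elastic relaxation. Your melted duplex probably retains its slack complement. A protein that links the strands spreads the tension over both, and the tether shortens even if neither is bent. Work through these steps first.

1. Predict that signal. Fit bare ssDNA in your buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). At your salt, the contour length L is typically 0.565 nm/nt, the persistence length p is 0.72 nm and the stretch modulus S is 800 pN, with kT = 4.11 pN·nm.

2. Compare it with your drop. Fully shared tension gives x(75) − x(37.5), roughly 0.05 nm/nt. Your 0.03 nm/nt is smaller, but partial coupling could supply all of it.

3. Remove the complement, which is the step that matters most. Nick one strand twice, overstretch to release the segment between the nicks, and verify that the bare tether follows the polymer model. Add protein at 75 pN in unchanged buffer. Losing most of the drop means that it depended on the second strand.

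4. Make sure the new tether is well occupied. Washout gives koff, and the binding rate kobs at concentration c gives kon = (kobs − koff)/c. Occupancy is c/(c + koff/kon). If nothing washes off, try a mutant that cannot oligomerize, which also tests whether coupling needs oligomers. Similar rates on both substrates do not vindicate the original amplitude.

5. Get your structural answer from the single strand over a range of forces, as high tension hides compaction. Equilibrate at high force, release quickly and fit for L and p. Under about 10 pN, remember that opening hairpins adds length.

Not every protein bridges strands, and extension gives only indirect evidence of bridging. Step 3 tells you whether the second strand matters for yours.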